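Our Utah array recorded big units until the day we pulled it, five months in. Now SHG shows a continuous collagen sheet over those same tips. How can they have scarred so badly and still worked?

Most likely the sheet wasn't over the tips while you were recording. Big units need healthy neurons within roughly 50 to 100 µm, and scar formed in cortex usually sleeves individual shanks. SHG shows normal collagen as well as scar, and a continuous sheet suggests pia or fibrous tissue from beneath the base that slid down or folded over as you pulled the array.

It could also be real but thin encapsulation, since hydrated collagen conducts well and bright SHG doesn't imply a thick barrier. Less likely, you are seeing signal from the electrodes themselves, though that wouldn't bridge the gaps.

The quickest check is to reslice your stack into side views. A membrane tented across the tips, with empty space behind it, torn edges or branching vessels, points to displaced surface tissue. Snug cuffs following each shank suggest growth in place, so measure their thickness and compare it with each channel's final spike amplitude and impedance. An unused array imaged at the same settings will show what the materials contribute.

Trace any vessels in the view facing the tips, mirror the tracing and overlay it on a pre-insertion photograph of the site. Matching paths identify original pia, though scar may coexist. Your big units show that the tips had penetrated it.

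Photograph the sheet, keep it wet and don't peel it off. If you have the brain, section the implant site and stain for collagen I, GFAP and NeuN. Missing pia and neurons close to collagen-free tip tracks would largely settle it. Without histology or a vessel match, check any explant video and report the sheet as adherent tissue of uncertain origin.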